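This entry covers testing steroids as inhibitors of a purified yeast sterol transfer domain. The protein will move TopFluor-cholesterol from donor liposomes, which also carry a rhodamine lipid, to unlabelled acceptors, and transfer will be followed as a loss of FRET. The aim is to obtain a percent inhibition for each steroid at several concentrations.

Settle the order of addition before collecting inhibition values. Human Aster-A and Aster-B domains premixed with excess dehydroepiandrosterone stall and then accelerate when moving this cargo between DOPC liposomes, so their initial slopes exaggerate lasting inhibition. Giving the steroid to the liposomes first nearly removes that lag, though inhibition is partial either way. A yeast protein may behave differently, so check it.

1. Mix donors and acceptors at 8 µM lipid each, with 0.5% of each fluorescent label in the donors. These amounts and 125 nM protein are starting points.
2. Prepare two or three steroid doses, a vehicle control and protein-free controls. Match the solvent so that it cannot be mistaken for an inhibitor.
3. In one series, incubate steroid with liposomes for two minutes and add protein last. In another, premix steroid with protein. Keep final concentrations identical so that only the order differs.
4. Read every ten seconds for at least ten minutes, and longer if a trace is still flat or accelerating. A short record can make a delay look like a block.
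5. Divide each trace by its signal before protein addition and examine its whole shape. Sensitized rhodamine emission falls with transfer.
6. Where there is no lag, subtract the matching protein-free slope from the initial slope to get v. Inhibition is 1 − v(steroid)/v(vehicle).
7. Where there is a lag, report the steepest slope and, separately, the time from protein addition until that tangent crosses the baseline. This keeps speed distinct from delay.
8. If both orders lag, check the vehicle trace, mixing and solubility, then try a longer incubation with the liposomes.

If neither order lags, initial rates are appropriate for both. If only premixing lags, adopt protein-last addition. Rank the steroids using a single order and a single lipid concentration.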